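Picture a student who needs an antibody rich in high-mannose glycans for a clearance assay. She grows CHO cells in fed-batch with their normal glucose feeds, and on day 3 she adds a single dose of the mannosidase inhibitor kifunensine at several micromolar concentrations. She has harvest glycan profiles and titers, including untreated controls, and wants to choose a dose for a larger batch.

Does her feeding scheme need changing? With sugar precursors such as galactose, a bolus over full glucose can hide activity, so we retest by replacing part of the glucose. Even there, reports conflict, and you should compare both regimens yourself. But her additive is an enzyme inhibitor. It acts at micromolar levels and supplies no sugar for building glycans, so its share of the feed is irrelevant. Her design is sound. She should plot high mannose against dose, pick the lowest dose meeting her target at acceptable titer, and confirm it at scale.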